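Biological functions share components, so an alteration aimed at one frequently disables another. If nobody measures the second loss, its consequences are charged to the first.

Yeast geneticists delete the adhesion gene FLO11 to learn how smooth colony shape affects gene expression. Many genes respond, possibly because losing the protein triggers feedback. An equally smooth mutant lacking a cell wall gene changes very few, so shape explains little of the response.

Immunologists identify antibodies against a bare patch on HIV's envelope by restoring a missing sugar and seeing which antibodies fail. At position 289, however, the change also defeats antibodies against an adjacent surface. These are counted with the rest, and the patch seems a bigger target than it is.

**Worked case**

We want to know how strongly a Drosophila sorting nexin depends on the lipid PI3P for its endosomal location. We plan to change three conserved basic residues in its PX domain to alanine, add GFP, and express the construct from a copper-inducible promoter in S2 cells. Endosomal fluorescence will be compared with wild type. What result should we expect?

A single construct again carries the whole argument, with its other abilities unexamined. Lipid binding is the intended target, like colony shape or the bare patch. The possible bystander is contact with an endosomal protein. The mutant may well be diffuse, but if that contact also fails, the result will overstate the need for PI3P.

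For this fly protein, that is only a suspicion. In mammalian TKS5 it is established: the customary R42A/R93A mutant combines two separable defects. R42A eliminates detectable lipid binding with little loss of recruitment. R93A leaves most lipid binding but eliminates recruitment and association with the membrane protein MT1-MMP.

Those assignments cannot be transferred by alignment. Make the three substitutions individually, and test lipid binding and co-immunoprecipitation with candidate endosomal partners, using both the full protein and the isolated domain. Estimate the lipid contribution from a mutant that loses only lipid binding, and see whether acute PI3P depletion affects wild type similarly. If no mutant separates the activities, report that the mutations show only a need for an intact domain.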